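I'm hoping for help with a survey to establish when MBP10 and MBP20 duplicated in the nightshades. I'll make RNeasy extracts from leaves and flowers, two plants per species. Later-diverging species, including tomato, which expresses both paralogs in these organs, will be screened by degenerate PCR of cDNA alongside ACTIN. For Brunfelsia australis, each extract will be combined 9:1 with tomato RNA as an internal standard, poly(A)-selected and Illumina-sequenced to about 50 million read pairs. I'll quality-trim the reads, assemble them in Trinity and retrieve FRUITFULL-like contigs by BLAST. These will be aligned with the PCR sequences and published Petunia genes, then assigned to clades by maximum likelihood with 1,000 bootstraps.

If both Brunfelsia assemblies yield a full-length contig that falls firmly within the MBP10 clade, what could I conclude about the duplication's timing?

You could conclude nothing about the timing from that placement alone, because the contig could well be tomato MBP10 from your internal standard.

Tomato supplies about a tenth of each library, or roughly five million read pairs, and it expresses MBP10 in these organs. That is enough for Trinity to assemble a moderately expressed transcript at full length. You would therefore expect a well-supported MBP10 contig even if Brunfelsia lacks the gene. Finding it in both assemblies offers no protection, since both received the spike, and bootstrap support says nothing about which species supplied the RNA.

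Compare the contig with tomato MBP10 at the nucleotide level, including the untranslated regions. Near identity would identify it as the spike, whereas a true Brunfelsia orthologue should differ clearly along its length. For existing data, remove reads that match tomato almost exactly, reassemble, and inspect read support for chimeric joins. If you have not yet made the libraries, omit the tomato RNA or use synthetic ERCC standards. Confirm any candidate by PCR and sequencing from unspiked Brunfelsia material.

A distinct, confirmed Brunfelsia MBP10 would place the duplication before Brunfelsia's lineage split from tomato's, providing a minimum age. Recovering only the tomato copy would leave the date open, since the gene could have been lost or might not be expressed in your samples.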